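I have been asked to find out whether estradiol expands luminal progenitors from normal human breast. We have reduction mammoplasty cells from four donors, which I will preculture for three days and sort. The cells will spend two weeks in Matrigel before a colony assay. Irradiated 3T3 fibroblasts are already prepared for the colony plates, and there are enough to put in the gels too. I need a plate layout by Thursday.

What would those fibroblasts do to my vehicle wells? They can nearly double progenitor frequency themselves, so a roughly twofold hormone effect could shrink to a barely visible gain. I will save them for the colony plates. Densely seeded progenitors should persist alone.

I will measure input colony frequency, then seed 50,000 cells per 50 µL of growth factor-reduced Matrigel, keeping everything phenol red-free. After seven days with pituitary extract, I will withdraw it and give seven days of vehicle, 10 nM estradiol, 500 nM fulvestrant, or both compounds. Then I will compare colonies per epithelial cell plated. Vehicle should stay near input, and fulvestrant should erase the gain.

I also need spare gels to check signaling. After 48 hours in 5% charcoal-stripped serum, I will treat them and measure PGR, GREB1, H19 and ESR1 at 24 hours, and perhaps on day seven. PGR usually rises, but flat PGR and TFF1 alone will not make me discard a culture.

The evidence is thin and labs disagree, so I will pilot one donor with and without feeders at equal epithelial density.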